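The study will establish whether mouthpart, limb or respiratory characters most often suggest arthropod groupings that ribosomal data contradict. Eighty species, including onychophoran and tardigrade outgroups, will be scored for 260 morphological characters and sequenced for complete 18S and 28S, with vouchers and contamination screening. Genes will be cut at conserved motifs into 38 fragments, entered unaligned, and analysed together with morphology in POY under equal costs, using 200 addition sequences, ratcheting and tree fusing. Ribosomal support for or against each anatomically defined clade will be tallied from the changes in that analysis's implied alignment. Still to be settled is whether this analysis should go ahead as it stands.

The comparison requires the ribosomal evidence to be free to disagree with each class of anatomical character. Vouchers and contamination screening protect the identity of the sequences, and onychophorans and tardigrades are appropriate for rooting. Cutting at conserved motifs assumes homology only where it is safest, so the 38 fragments should favour no particular anatomical system. Search effort is also reasonable, since 200 addition sequences with ratcheting and fusing should explore eighty taxa adequately.

Equal costs are more debatable, because the expansion regions of arthropod 28S vary greatly in length and can contribute many insertion and deletion events. That choice may affect individual nodes, but it is a declared assumption applied without reference to mouthparts, limbs or respiratory organs, and would not alone justify a redesign.

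The origin of the alignment matters more. The sequences enter POY without positional homologies, and direct optimization assigns these on whichever tree minimizes the combined molecular and morphological cost. The implied alignment is a record of that tree, which the 260 anatomical characters helped to choose. Wherever variable regions admit several nearly equal arrangements, the nucleotides will be matched to suit the winning groups. Removing the morphological columns afterwards leaves that influence in place, so changes tallied as ribosomal support partly reflect the anatomy under test.

This bias need not cancel across the three classes. If numerous correlated mouthpart characters secure a clade, the alignment will tend to endorse it, while a respiratory grouping that loses in the combined search will be judged against homologies fitted to its rival. The ranking could then reflect which system most influenced the tree. Its actual distortion cannot be predicted, but the dependence is built into the method, and the risk falls directly on the main result.

The analysis should therefore be changed, a judgement that can be made with high confidence. The same fragments should be searched in POY with morphology excluded, and the anatomically defined clades assessed against that ribosomal result alone.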